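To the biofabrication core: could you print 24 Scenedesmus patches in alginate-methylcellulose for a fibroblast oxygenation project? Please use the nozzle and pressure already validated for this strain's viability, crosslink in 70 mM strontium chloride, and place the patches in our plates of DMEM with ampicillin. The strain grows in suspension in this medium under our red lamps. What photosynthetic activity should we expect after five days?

Extrusion damage is what users generally ask about, and the validated settings take care of it.

We would point instead to the last step, where freshly processed cells enter a mammalian medium with no stop on the way. Growth in suspension shows that cells tolerate a medium, but it doesn't test entering it straight from a crosslinking bath. Trouble at that point can stay hidden for days.

Your patches might thus leave us looking normal and be nearly inactive by day five, suggesting wrongly that printed algae can't supply your fibroblasts. Scenedesmus can die like this when moved from strontium into an RPMI blend, and a five-minute soak in its own TRIS-phosphate (TP) medium prevents it. The cause hasn't been identified, so with DMEM both the risk and the rescue need checking.

We suggest transferring eight patches directly, keeping eight in TP, and soaking eight before they enter DMEM. Measure photosynthetic yield on days one, four and seven. If the rescue carries over, the soaked set should approach the TP controls within the week. For that set, we would drain the strontium and immediately immerse each patch in nitrate-based TP for the whole five minutes, since a quick rinse achieves little.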